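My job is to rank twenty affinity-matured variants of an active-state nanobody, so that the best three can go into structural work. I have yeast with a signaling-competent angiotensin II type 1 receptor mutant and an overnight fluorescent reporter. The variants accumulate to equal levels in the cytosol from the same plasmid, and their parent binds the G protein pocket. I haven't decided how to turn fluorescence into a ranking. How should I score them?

Unequal nanobody expression would be the obvious concern, but the levels match.

What bothers me more is using a cell's total response to grade a binder that accompanies its target from synthesis onward. Better stabilization could mean more protein arriving in working order, as well as more interference once it arrives. Those influences multiply, so a stronger binder needn't give a weaker signal.

Here the interference is exclusion of G protein, and the protein in short supply is surface receptor. If I awarded first place to the dimmest culture, I might send the feeblest variants for structural work and shelve the best.

For this receptor, active-state nanobodies can roughly double maximal output, and an affinity-matured one can raise it more than tenfold, all without lifting basal signal. Chaperoning probably outweighs the competition. That rests on a small family of binders, and an A2A receptor nanobody does the opposite, so I can't infer my scale from the epitope.

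I'll titrate agonist with the parent and an irrelevant nanobody first, subtract background, and calculate their ratio at zero and maximal dose. If the parent enhances, I'll shortlist variants with reproducibly higher maxima and unchanged baselines, staying below reporter saturation. Brightness isn't an affinity measurement, so the final three will be chosen by direct binding and an agonist-affinity shift.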